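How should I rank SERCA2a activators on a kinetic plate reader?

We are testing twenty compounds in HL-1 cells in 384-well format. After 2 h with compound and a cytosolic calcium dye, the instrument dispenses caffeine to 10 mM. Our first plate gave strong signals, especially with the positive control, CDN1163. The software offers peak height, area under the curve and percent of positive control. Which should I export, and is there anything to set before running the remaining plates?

A ranking by area would reward slow calcium clearance, and percent of CDN1163 could undervalue your cleanest compounds. Caffeine holds RyR2 open, so the peak reflects the store while the decline mainly reflects the Na⁺/Ca²⁺ exchanger, NCX. Activators can raise the peak and keep half-decay at a few seconds. CDN1163, however, can extend it dose-dependently to the better part of a minute. That inflates area and may add an unknown amount to the peak.

1. Pilot your highest CDN1163 dose to set the read length, allowing two to three minutes. Collect 10 s of baseline and sample at least every 2 s.
2. Export raw traces and score against vehicle. With ΔF = peak − baseline, use 100 × ΔF / mean vehicle ΔF from the same plate. Around 150% can be a useful effect.
3. Measure half-decay in every well as the time from the peak to baseline + ΔF/2. If the recording ends first, report a lower bound.
4. Use CDN1163's rising amplitude with dose only to confirm that the plate responds.
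5. Plot amplitude and half-decay against concentration. A taller peak with vehicle-like decay supports greater loading, whereas marked slowing should be flagged as confounded. Twice vehicle is a sensible but unvalidated cutoff, so tune it to your replicate variability.
6. Rank on maximal amplitude and EC₅₀ using unflagged doses. List bell-shaped curves separately, and omit EC₅₀ when there is no plateau.
7. Confirm hits with an NADH-coupled ATPase assay on cardiac microsomes, ideally as thapsigargin-sensitive activity, since reduced RyR2 leak could in principle also fill stores. Potency and order may differ from those in cells.

Evidence for the slowing comes from a narrow set of conditions, so let your pilot show its size. Blaming NCX would require direct measurement. Also, do not apply this reading to paced transients or caffeine washout, where SERCA contributes to decay.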